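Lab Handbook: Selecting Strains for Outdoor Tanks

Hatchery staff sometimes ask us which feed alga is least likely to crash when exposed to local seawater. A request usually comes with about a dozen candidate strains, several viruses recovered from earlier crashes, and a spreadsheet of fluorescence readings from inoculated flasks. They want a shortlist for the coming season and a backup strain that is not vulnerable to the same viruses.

Test every candidate in both soft agarose and liquid before shortlisting. Flasks can overlook lysis, so a main strain and its backup may share an unseen vulnerability.

1. Match the lysate, starter, light and temperature, so that these cannot explain differences.
2. Spot duplicate 3 µl drops onto exponentially growing cells in 0.15% agarose, and grade clearing a week later. This can reveal lysis that flasks miss.
3. Combine about 10^6 cells and 10^7 particles per ml, and track infected/control fluorescence for about fifteen days. Occasional pairs lyse only here.
4. Calculate ln(final/initial particle concentration), because green cultures can still release virus. Confirm gains by titration on the isolation host against a cell-free control.
5. Rerun disagreements as dilution series. Isolated plaques at high dilution distinguish propagation from clearing by concentrated lysate.
6. List the three outcomes separately, flagging reproducible conflicts as assay-dependent. Prefer candidates with no detected lysis or production.

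Evidence for the format effect is narrow, coming from *Ostreococcus*, so rely on your own paired results. Plate clearing does not prove that a tank will crash.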